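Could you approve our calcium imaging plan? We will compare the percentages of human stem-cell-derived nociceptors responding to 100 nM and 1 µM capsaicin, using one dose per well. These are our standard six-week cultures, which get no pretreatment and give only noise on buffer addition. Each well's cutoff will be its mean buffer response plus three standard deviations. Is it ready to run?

Desensitisation is the usual worry with capsaicin, but your cells meet it only once.

I paused instead over using an addition to define zero. A blank with activity of its own swallows part of the effect being measured. High doses of D-serine, for example, prolong yeast survival for unknown reasons, and so understate L-serine's benefit when used as its control. In nociceptors, oxaliplatin pretreatment can turn pipetting into an effective stimulus, raising the cutoff until true responders are missed.

That requires real signals in the buffer recording, however, and your cultures give only noise there. Your formula will therefore describe just what it is meant to. Run the plan as written, counting cells above their own well's cutoff.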